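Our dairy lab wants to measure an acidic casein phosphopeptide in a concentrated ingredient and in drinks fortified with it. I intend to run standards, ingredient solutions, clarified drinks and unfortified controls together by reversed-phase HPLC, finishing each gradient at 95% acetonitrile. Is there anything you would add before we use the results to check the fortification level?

I would add water blanks after the ingredient solutions and the highest standard. There are reports of an unrelated acidic peptide carrying into subsequent C18 injections even at 98% acetonitrile. That doesn't show yours will, but it is good reason to look before trusting your 95% finish. Any residue could make an underfortified drink seem acceptable.

Start with a clean blank, the top standard and water. Then inject 75 µg/mL protamine alone, which might bring off retained peptide. Once both blanks are free of peptide, repeat using a standard spiked with 75 µg/mL protamine.

That spike is workable for the other peptide, whereas for yours it is only an experiment. Keep it if evident carry-over becomes negligible or the standard's area goes up, provided peaks separate and both standards and drinks stay clear. In that case, spike every vial alike and confirm recovery in one drink.

If it brings no gain, run the assay without protamine, try needle washes for any residual peak, and start the drinks after a clean blank.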